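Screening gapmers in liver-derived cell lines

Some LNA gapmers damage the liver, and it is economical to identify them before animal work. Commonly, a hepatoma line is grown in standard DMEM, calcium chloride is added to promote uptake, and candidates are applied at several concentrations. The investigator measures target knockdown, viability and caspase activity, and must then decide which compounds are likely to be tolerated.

The sugar in the medium strongly affects the answer. On glucose, hepatoma cells obtain enough ATP from glycolysis to withstand mitochondrial injury, an apparent contributor to gapmer toxicity. A harmful compound may therefore silence its target while barely affecting survival. Galactose forces reliance on respiration, making death and caspase activation much clearer. Low-glucose DMEM, at about 5.5 mM, is no substitute.

Supplement glucose-free DMEM with 10 mM galactose, 10% FBS and 9 mM CaCl₂, and prepare a glucose counterpart. Titrate candidates and known toxic and tolerated oligos to 2–3 µM. Sample over two to five days, since toxicity takes about two days to emerge. After subtracting background, divide each signal by that of oligo-free cells in the same sugar and calcium.

A valid run has healthy untreated galactose cultures and well-separated controls, from which thresholds are set. Flag concentration-dependent injury in galactose even if glucose wells appear normal. Support for this approach with gapmers is narrow, so calibrate it against compounds with known animal outcomes.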